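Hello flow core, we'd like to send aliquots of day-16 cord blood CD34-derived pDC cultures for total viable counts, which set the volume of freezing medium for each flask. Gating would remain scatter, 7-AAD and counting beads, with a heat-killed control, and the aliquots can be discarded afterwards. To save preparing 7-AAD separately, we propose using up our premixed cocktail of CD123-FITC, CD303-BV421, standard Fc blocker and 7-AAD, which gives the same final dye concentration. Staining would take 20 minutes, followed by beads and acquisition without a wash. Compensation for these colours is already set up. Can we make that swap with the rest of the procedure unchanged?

A bead-based viable count relies on a known ratio of sample to beads, no selective loss of cells, and a clear separation between cells that admit 7-AAD and those that exclude it. The cocktail preserves the final dye concentration, 20 minutes is an ordinary staining time, and acquisition without a wash avoids losses during centrifugation. What remains is whether the added antibodies disturb the cells or their classification.

CD303 is more than a passive marker on pDCs, since its ligation signals into the cell and suppresses type I interferon production. Some CD123 antibodies can also interfere with IL-3 signalling. Those effects would matter if the stained cells were returned to culture, frozen or used in functional assays. Here only disposable aliquots meet the antibodies, and neither effect should appreciably alter membrane integrity within 20 minutes. The same reasoning covers the Fc blocker and the small amount of preservative usual in staining reagents.

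Optically, FITC can spill into the 7-AAD detector, and pDCs express CD123 strongly, so uncompensated live cells could shift towards the dead gate. Compensation for these colours is already established, however, and BV421 should contribute little to that channel. Unbound antibody raises background somewhat without a wash, mainly in the FITC and BV421 channels, which are not used for gating. Dead cells stain brightly with 7-AAD, and the existing heat-killed control continues to show where they fall. Antibody-driven clumping is unlikely at normal staining concentrations, and counting beads are routinely used in unwashed antibody-stained samples.

Finally, a day-16 CD34-derived culture contains cells other than pDCs, so counting only marker-positive events would underestimate the number to be frozen. Keeping the gates on scatter, 7-AAD and beads avoids this. The reported quantity remains total viable cells, which is the number needed to set the volume of freezing medium.

The premixed cocktail can replace the separate 7-AAD, with the rest of the procedure unchanged.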